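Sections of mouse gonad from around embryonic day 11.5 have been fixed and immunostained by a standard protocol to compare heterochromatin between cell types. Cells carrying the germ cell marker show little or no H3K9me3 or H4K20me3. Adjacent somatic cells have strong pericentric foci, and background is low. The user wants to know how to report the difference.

Reporting "mark absent" would probably turn a reduction into a loss. Routine fixation can leave these germ cells almost blank while somatic cells stain normally, so the neighbours are not a valid positive control.

The remedy is more fixation. Take unstained cryosections, wash in PBS, and post-fix for 30 minutes at 37 °C, for which 4% paraformaldehyde is reasonable. Rinse, block and stain as usual. Give a parallel slide just ten minutes at room temperature. If germ cell foci appear only after the longer, warmer treatment, the blank nuclei were an artefact. Do not count on citrate retrieval, which by itself can leave H4K20me3 falsely negative in paraffin.

Support for this remedy in sections is qualitative, so confirm the difference in drying-down nuclear spreads from fresh gonads, imaging both cell types at identical settings. Report loss only when both preparations show it. Expect somewhat reduced H3K9me3 and clearly reduced but detectable H4K20me3. Be more cautious with HP1α, which post-fixation only partly rescues and spreading can extract.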